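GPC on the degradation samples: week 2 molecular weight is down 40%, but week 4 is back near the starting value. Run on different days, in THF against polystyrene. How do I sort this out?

Most likely the two runs aren't comparable, because a degrading polyester or similar polymer won't rebuild its chains. Rerun week 0, week 2 and week 4 in one session, freshly dissolved, with fresh polystyrene standards and duplicate injections. Use about 2 mg/mL, allow several hours to dissolve, filter through 0.2 µm PTFE, and add a little toluene as a flow marker.

Before that, overlay the existing raw traces and compare the solvent peaks or standards from each day. Calibration is logarithmic, so a flow shift of just 1 or 2% can change the apparent molecular weight by tens of percent. If those peaks moved, suspect the pump, a leak or column temperature. If they line up, reprocess both runs with the same baseline and integration rules. Mn is very sensitive to where you cut the low molecular weight tail, so compare Mw and the peak position too.

If the odd result survives the rerun, look at the samples. A week 2 sample stored wet or left in solution may have kept degrading after collection, and a swapped label would also do it. Incomplete dissolution can bias either point, so compare peak area per mg injected. Test a second replicate from each time point, and in future rinse, dry and freeze samples straight away.

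There is one real effect to consider. If the material has lost substantial mass by week 4, short chains may have washed out, leaving the less degraded fraction behind. That can raise Mn, but a return to nearly the starting Mw would be surprising. Dry mass loss and the shape of the low molecular weight tail will tell you.

Polystyrene calibration is fine for following the trend, provided you report the values as polystyrene equivalents. For the remaining time points, run everything together at the end, or include the same week 0 sample in every session. If the GPC stays erratic, dilute solution viscosity gives an independent check.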